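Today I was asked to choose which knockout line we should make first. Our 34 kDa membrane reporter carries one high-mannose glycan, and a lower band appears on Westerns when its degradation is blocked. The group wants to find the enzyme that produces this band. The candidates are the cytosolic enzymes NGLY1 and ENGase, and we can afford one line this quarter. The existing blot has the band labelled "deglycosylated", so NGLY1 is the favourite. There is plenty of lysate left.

My choice hinges on one sugar, because ENGase leaves a GlcNAc and NGLY1 leaves none. Either could explain that label. The extra 0.2 kDa can visibly slow a protein this size, though the evidence is thin, so I will test our gel. I will digest the glycosylated reporter completely with Endo H and PNGase F separately, then run them side by side, followed by the unknown. If the digests separate reproducibly, an Endo H match favours ENGase and a PNGase F match favours NGLY1. Otherwise, I need mass spectrometry before choosing.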